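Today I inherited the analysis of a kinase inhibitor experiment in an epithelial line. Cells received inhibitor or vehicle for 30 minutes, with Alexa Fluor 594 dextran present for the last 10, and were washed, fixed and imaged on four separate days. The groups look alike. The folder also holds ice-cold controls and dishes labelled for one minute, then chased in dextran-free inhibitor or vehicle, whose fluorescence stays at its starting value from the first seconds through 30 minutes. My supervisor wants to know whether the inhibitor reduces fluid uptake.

My first question is whether ten minutes of accumulation can stand in for entry. It cannot when cells release dextran during the pulse, particularly if the treatment also slows that release. Latrunculin in S2R+ cells is the case I have in mind, where reduced entry and better retention can cancel. That would call for a 1-minute pulse and a separate efflux measurement.

Here, though, the chased dishes keep their signal for three times the length of the pulse, in both conditions. They were labelled briefly and followed from the start, so rapid recycling would have shown up. With no appreciable exit, accumulated dextran is simply the average entry rate multiplied by time. I can analyse the existing images in the ordinary way.

1. I will confirm that acquisition settings match within each day and that the images are not saturated.
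2. I will outline cells with the condition labels hidden, excluding dead, overlapping and partly imaged cells by the same rules throughout.
3. I will measure integrated fluorescence per cell and subtract local background. Subtracting the mean of the matching ice-cold control will then remove surface binding and autofluorescence.
4. I will average cells within each dish, then dishes within each condition and day. The four days are my independent replicates.
5. I will divide inhibitor by vehicle for each day, calculate the mean log ratio and its 95% t interval, and convert both back to ratios.
6. I will plot all four ratios alongside that estimate.

If the interval is narrow and includes one, I will report no detectable change in fluid entry at this dose and state how large a reduction the data exclude. If it is wide, I will call the result inconclusive. I will also note whether we have evidence that the inhibitor reached its target. Nothing here requires new pulse timings.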